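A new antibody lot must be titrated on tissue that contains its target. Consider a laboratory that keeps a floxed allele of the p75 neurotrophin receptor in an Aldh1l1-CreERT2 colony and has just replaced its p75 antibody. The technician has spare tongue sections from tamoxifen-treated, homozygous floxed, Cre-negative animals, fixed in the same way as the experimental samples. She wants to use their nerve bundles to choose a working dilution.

Use these sections as the positive tissue and carry out an ordinary titration. Stain adjacent sections with a twofold dilution series spanning the supplier's recommendation. Include the old lot at its established dilution and one section without primary antibody. Locate the bundles with a separate nerve marker, photograph them at identical settings, and choose the most dilute preparation that gives clear nerve staining with low background.

Spare tissue from such a colony becomes a doubtful standard when it comes from induced Cre-positive animals. Aldh1l1 is present in tongue Schwann cells as well as astrocytes, and the driver can deplete a floxed protein in tongue nerves. Faint bundles might then be blamed on a perfectly good antibody.

The technician's animals did not inherit Cre. Tamoxifen cannot excise a floxed sequence without the recombinase, so their Schwann cells retain both working copies of the gene. No reporter cross or recombination assay is needed for this job. She should record the lot number and chosen dilution and proceed with staining.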